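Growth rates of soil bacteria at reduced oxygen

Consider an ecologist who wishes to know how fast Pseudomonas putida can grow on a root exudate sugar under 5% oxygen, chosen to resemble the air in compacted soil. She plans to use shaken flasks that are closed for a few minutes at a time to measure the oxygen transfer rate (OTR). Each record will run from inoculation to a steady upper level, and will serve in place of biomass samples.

A rising OTR does not necessarily mean unrestricted growth. In Methylococcus capsulatus on oxygen-poor gas, the exponential phase ends hours before OTR levels off. A fit that includes the intervening shoulder gives too low a growth rate.

The ecologist should therefore graph ln(OTR) against time and compare the end of its first straight segment with the start of the plateau. She should also run several filling volumes and estimate each ceiling as kLa × C*, the transfer coefficient times the saturation concentration at 5% oxygen. Larger fills that slow earlier and settle lower, near their ceilings, show that transfer sets the plateau.

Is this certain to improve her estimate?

No. The shoulder is established for one methanotroph strain under one set of conditions, and its cause is unknown. Her bacterium may turn a sharp corner, in which case the usual fit is already right. Her own graph will show which applies.

She should take the slope of the first straight segment, stopping at the corner if it is sharp and before the shoulder if there is one.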